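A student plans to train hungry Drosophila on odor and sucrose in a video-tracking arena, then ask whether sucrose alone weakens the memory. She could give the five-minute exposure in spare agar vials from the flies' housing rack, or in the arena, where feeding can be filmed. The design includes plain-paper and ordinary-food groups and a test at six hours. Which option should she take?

Loss of appetite is the familiar concern, but the ordinary-food group already checks whether a brief meal lowers scores. The subtler issue is that the two options put one reward in different surroundings. Surroundings form part of an experience, and can determine whether it affects what was learned earlier.

Sucrose weakens this memory in housing vials but leaves it intact in T-maze tubes. Because the responsible feature is unidentified, the arena could behave like either. If it resembles the maze, she will film flies feeding eagerly and mistakenly call their memory resistant.

She should take the vials. Their advantage does not lie in differing from the training chamber, for they work after vial training too. Three hours after training, she should tip the flies into 1% agar vials lined with dried-sucrose paper, adding no odor, since a novel one protects the memory. If filming matters, she should first run arena and vial exposures side by side, each with plain-paper controls, and adopt the arena only if it produces a comparable drop.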